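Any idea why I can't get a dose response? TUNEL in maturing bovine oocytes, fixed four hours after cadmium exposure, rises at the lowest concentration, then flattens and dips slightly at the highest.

My best bet is that your lowest concentration is already near the top of the response, and the dip reflects toxicity. Add four or five threefold dilutions below it, keeping the serum or BSA constant because protein binds cadmium.

First, though, check your existing images for saturated pixels and compare them with a DNase-treated control. If everything is equally bright, the assay may be at its ceiling, so reduce the exposure or shorten the enzyme reaction. If you score percent positive, switch to background-subtracted intensity within the DNA mask, since a yes or no score plateaus early.

Next, compare the number of oocytes treated with the number scored. If the worst affected ones lyse or get discarded during denuding, the top dose will look deceptively healthy. Report those losses as a separate outcome.

Cadmium also delays maturation, so high doses may leave oocytes at a different stage, with different chromatin accessibility. Stage them from the DNA stain and compare like with like. A slight dip could simply be noise, so see whether it recurs across three ovary collections.

For the next run, fix at the end of exposure as well as at four hours, with a viability stain on a few from each group. If lower doses still give a flat curve, try an alkaline comet assay, which grades strand breaks better.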